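When measuring neutrophil phagocytosis driven by antibodies to malaria circumsporozoite protein (CSP), it is natural to choose doses for live sporozoites from a CSP-coated bead assay and expect little uptake where beads show none. But neutrophils robustly take up live sporozoites at 5 ng/mL antibody, whereas bead uptake is clear above 1 µg/mL and largely lost below 100 ng/mL.

This holds for the potent human IgG1 antibodies 317, L9 and CIS43, with human neutrophils spun together with Plasmodium berghei sporozoites expressing P. falciparum CSP. It isn't established for P. falciparum itself, immune sera, weaker antibodies or other effector assays. Dense native CSP might capture antibody and cluster Fc receptors better than bead-coupled protein, but the gap could instead come from handling, such as washing only the beads and spinning only the parasites onto neutrophils.

Start live assays at 5 ng/mL, a workable dose that isn't known to be the best. Spin 10,000 sporozoites with antibody at 2,500 g for 7 minutes, then shake for 25 minutes at 37°C. Add 10,000 neutrophils without washing, spin at 2,500 g for 5 minutes, and incubate for another 25 minutes. Include a matched Fc-silent N297G antibody. This mutation abolishes antibody-driven uptake without compromising opsonization, so the assay is working if uptake clearly exceeds that control.

Keep using beads to rank antibodies and Fc variants, but don't read their active dose as the dose parasites need. Both formats put L9 first among the three antibodies in their half-life-extended LS forms, and both show that GAALIE mutations or afucosylation improve CIS43-LS. Confirm other differences on parasites, because the bead advantages of CIS43 over 317 and of engineered L9 over L9-LS don't show up in the live assay at 5 ng/mL.

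Before committing scarce parasites to a full titration, test sporozoites and beads side by side at 0, 5, 100 and 1,000 ng/mL. Use the live-sporozoite protocol for both, match the donor, volume and target count, and include the N297G control. Monitor viability at the higher doses, since 317-LS kills sporozoites directly at 500 ng/mL, and both it and L9-LS kill robustly at 10 µg/mL.

If both targets respond at 5 ng/mL, suspect that handling explains the gap, and keep it fixed between runs. If parasites respond only at higher doses, shift your range upward. If they respond at 5 ng/mL, the midpoint and plateau of their curve could still lie on either side of that dose, so try a titration from 125 down to 0.04 ng/mL first, keep one bead-active dose such as 1 µg/mL, and adjust after that run.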